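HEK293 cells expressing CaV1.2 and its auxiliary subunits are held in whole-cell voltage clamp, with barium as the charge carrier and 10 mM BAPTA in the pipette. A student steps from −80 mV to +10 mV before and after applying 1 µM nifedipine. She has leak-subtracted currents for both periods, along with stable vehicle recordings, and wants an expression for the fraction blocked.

Peak current is I = N × p × i, the product of channel number, open probability and single-channel current. At fixed voltage, nifedipine reduces N × p, so the fraction blocked is 1 − I(drug)/I(before).

In calcium imaging of non-excitable cells, an extra term can appear, because nifedipine may itself raise cytosolic Ca²⁺ and shift the baseline being subtracted. Here the signal is barium current and BAPTA buffers internal Ca²⁺, so that term is absent. She should apply the formula to each cell and average the results.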